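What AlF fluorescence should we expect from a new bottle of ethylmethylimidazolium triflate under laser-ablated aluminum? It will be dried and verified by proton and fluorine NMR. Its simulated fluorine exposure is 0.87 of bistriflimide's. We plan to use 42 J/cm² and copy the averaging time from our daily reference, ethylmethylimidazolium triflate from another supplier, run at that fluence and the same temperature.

**Best answer:** Most people would ask about purity, but your drying and NMR address that.

You are also predicting one sample from another, which misleads when the reference brings along chemistry that the sample lacks. With aluminum, a change of anion does exactly that. Triflate gives only 0.07–0.10 of bistriflimide's AlF despite similar CF₃ groups, and tetrafluoroborate roughly matches bistriflimide despite much lower exposure.

That error needs two different liquids, however, and your reference is the very same salt. Its signal already includes triflate's low yield, so you are planning from a measured response for the right anion, and the 0.87 never enters the calculation. Expect a ratio near one. Keep your normal averaging time and run the new bottle at 42 J/cm² as planned.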